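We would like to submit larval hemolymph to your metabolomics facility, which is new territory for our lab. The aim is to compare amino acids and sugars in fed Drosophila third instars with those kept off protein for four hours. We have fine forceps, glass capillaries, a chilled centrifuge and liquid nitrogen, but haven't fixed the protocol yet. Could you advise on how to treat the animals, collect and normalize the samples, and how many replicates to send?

Please aim for six biological replicates per condition, each pooled from 10 to 15 larvae from an independent vial, with both conditions collected together across three days. Send two trial samples first so we can confirm the volume and solvent.

Use synchronized, still-feeding third instars reared at equal density. Transfer them for four hours to 5% sucrose agar with or without 10% yeast, so handling and added sugar match.

Rinse in water and blot thoroughly, since food residue will distort both measurements. On Parafilm over ice, tear the cuticle without damaging the gut and collect hemolymph by capillary into a cold tube. Work within a few minutes, because melanization and trehalose breakdown start quickly. Spin at about 1,000 g for three minutes at 4 C to remove cells, transfer exactly 2 microliters of supernatant, and snap-freeze. Store at minus 80 C and ship on dry ice. If the yield is short, pool more larvae.

Normalize to hemolymph volume, with labeled internal standards added at extraction. Protein content and total signal are less suitable because your treatment may change both.

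Include two collection blanks and a spare pooled sample for quality control, and alternate conditions as you collect. List trehalose explicitly on your request, since it is the main circulating sugar and routine panels may omit it.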